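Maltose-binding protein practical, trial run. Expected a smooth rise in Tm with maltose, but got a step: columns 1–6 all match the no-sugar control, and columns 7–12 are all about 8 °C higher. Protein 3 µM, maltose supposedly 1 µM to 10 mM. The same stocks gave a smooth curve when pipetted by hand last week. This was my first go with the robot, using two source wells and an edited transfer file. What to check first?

Check the transfer file where column 6 becomes column 7. Two flat groups suggest only two delivered concentrations, probably because the source well changes there but one volume was copied down, or the dilution steps were lost. MBP's Tm should keep climbing through the millimolar range, so saturation wouldn't explain the flat upper half.

If the file is right, check the run log for skipped or rounded volumes, then the source positions and fill levels. An empty or buffer-only dilute source would explain columns 1–6.

Before using more protein, run the corrected file with food dye in place of maltose and read the absorbance. Then repeat the melt beside one hand-pipetted row. If it still misbehaves, make twelve dilutions by hand for the practical and have the robot transfer equal volumes.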